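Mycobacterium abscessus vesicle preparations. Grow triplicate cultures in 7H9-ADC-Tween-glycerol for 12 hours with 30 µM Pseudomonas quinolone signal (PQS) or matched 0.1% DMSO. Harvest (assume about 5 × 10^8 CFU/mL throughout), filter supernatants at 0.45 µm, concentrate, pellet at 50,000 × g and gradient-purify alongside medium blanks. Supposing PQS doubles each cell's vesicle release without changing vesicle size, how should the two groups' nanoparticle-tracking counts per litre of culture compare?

At your density there are 5 × 10^11 cells per litre. Assuming very roughly 1–10 vesicles per cell over 12 hours, and 10% recovery, you would have 5 × 10^10 to 5 × 10^11 particles per litre of culture. Resuspended in 1 mL, that comfortably exceeds the tracking range of about 10^7–10^9 per mL. Incomplete pelleting should cost both groups the same fraction, since vesicle size is unchanged.

Could poorly soluble PQS itself be counted? You are adding about 8 mg/L, enough for roughly 10^13 particles of 100 nm, so even modest precipitation could compete. However, the usual 75 µM albumin and roughly 400 µM Tween should keep it dispersed, and filtration and the gradient further reduce carryover. There are also about 4 × 10^7 PQS molecules per cell, so the supply is ample.

Medium background could compress the ratio: a background equal to the control's vesicle count would turn twofold into 1.5-fold. But albumin and Tween micelles, at around 10 nm or less, are too small to track, and your blanks measure any larger aggregates that survive purification.

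Expect about twice as many particles per litre with PQS after blank subtraction, with similar size distributions. Include PQS in its matching blank, and dilute both groups into the instrument's linear range.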